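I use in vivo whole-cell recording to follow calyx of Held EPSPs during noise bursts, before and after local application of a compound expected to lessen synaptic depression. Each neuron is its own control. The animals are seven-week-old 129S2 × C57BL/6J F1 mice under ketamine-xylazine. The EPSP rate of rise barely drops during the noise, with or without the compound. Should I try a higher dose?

Flat responses can arise when spontaneous firing has depressed the terminal before the noise begins. That is likely in your hybrids, which idle about twice as fast as C57BL/6J, and neither patching nor pairing removes it. Change the mice before the dose. Use C57BL/6J at 30–60 days, and test the compound chiefly in neurons firing below 20 Hz, analyzing faster ones separately. Check that the compound leaves firing rates unchanged. Support for the strain difference is slim, so first confirm that untreated slow cells fall to roughly 60% of their pre-sound strength.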